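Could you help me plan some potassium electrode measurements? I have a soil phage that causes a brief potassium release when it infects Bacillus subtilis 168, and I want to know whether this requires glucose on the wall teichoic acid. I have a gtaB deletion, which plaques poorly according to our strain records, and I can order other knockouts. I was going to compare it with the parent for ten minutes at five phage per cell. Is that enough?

Order the tagE deletion too. TagE attaches glucose to the teichoic acid, while GtaB only makes the UDP-glucose donor. A supply mutant can retain some receptor, and five phage per cell may need very little. Poor plaquing does not settle this, because plaques require repeated rounds of infection, whereas your electrode reports an early event.

Pilot all three strains at your intended dose for the full ten minutes, with and without phage. Zero each trace at addition, subtract untreated drift, and divide each mutant's initial slope by the parent's. Do at least three independent runs, and accept a negative control only if its treated and untreated traces match.

If ΔtagE is flat and ΔgtaB responds, suspect residual glucose and analyse the wall polymer before concluding anything else. If both are flat, both may serve under those conditions.

The precedent is colicin N in E. coli, where the supply mutant ΔgalU responds almost normally but the transferase mutant ΔwaaG does not. That does not establish that your gtaB strain leaks, which is why you need the pilot.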